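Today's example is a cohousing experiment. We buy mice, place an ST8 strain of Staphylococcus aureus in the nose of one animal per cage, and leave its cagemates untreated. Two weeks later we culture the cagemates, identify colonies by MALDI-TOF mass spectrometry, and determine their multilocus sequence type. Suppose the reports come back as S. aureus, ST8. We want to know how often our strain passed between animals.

Those reports cannot tell you yet. Purchased mice can arrive with their own S. aureus, even ST8, and neither a species identification nor seven conserved genes will separate it from yours. A resident may also keep your strain out, so a cage with no transmission can look like a cage with complete transmission. The evidence for shared types is incidental and from one facility, and exclusion was inferred, so check your own animals.

Culture noses and feces from every shipment before you begin, and freeze what grows. Remove cages with carriers. Keep separate cages from that shipment with sham-inoculated donors, and confirm that they stay negative.

Then comes the step that matters most. Sequence the spa repeat region of recovered colonies alongside your stock and the residents. Fourteen colonies per mouse will catch a 20% minority about 95% of the time. A different spa type points to another strain. If residents share your type, or you have no baseline, compare whole genomes. Count a cagemate as a transmission only when you have confirmed your strain in it.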